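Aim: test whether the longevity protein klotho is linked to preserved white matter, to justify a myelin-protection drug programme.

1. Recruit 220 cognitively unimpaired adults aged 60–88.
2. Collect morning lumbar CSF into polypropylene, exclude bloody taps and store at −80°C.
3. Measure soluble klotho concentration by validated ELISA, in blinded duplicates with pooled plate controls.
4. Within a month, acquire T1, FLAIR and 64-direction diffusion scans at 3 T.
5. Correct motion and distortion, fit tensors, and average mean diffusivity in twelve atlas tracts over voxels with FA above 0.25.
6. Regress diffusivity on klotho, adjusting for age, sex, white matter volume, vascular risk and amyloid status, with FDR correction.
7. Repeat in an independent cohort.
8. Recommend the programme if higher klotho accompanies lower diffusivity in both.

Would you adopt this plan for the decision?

Let's start where the klotho starts. Much of the soluble protein in CSF is thought to come from the choroid plexus, and it passes through the ventricles and down the spinal canal before we sample it. Its lumbar concentration therefore reflects secretion, mixing and clearance together. Tube losses, blood contamination and plate drift could distort it further, but polypropylene, tap exclusions and pooled controls cover those reasonably well.

The fluid itself is harder to dismiss. Older people with enlarged ventricles often have altered CSF turnover and choroid plexus function, so they could have lower lumbar klotho without their myelin being short of it. Volume alone need not lower a steady-state concentration, but it can mark those changes.

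Now we follow the same fluid into the scan. Free water diffuses roughly four times faster than water in white matter, so a little CSF in a voxel beside a ventricle raises mean diffusivity appreciably. The FA threshold removes heavily contaminated voxels, but a callosal voxel can contain substantial fluid and still exceed 0.25. The threshold also discards some of the most damaged tissue. Enlarged fluid spaces could thus link lower klotho to higher diffusivity with no difference in myelin.

Would the regression rescue us? Age and white matter volume capture some atrophy, but people matched on both can have very different ventricles. An independent cohort would carry the same bias, so agreement would offer little protection.

I would not adopt the decision rule as written. I am fairly confident that this route to a false positive is open, though unsure of its size. First, we should add ventricular and intracranial volumes from the existing T1 scans to the model. Second, we should require the association to hold for a myelin-sensitive measure, such as magnetisation transfer saturation, in tract cores eroded away from CSF. A surviving association would justify testing the mechanism, although it would still leave open whether raising klotho protects myelin.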